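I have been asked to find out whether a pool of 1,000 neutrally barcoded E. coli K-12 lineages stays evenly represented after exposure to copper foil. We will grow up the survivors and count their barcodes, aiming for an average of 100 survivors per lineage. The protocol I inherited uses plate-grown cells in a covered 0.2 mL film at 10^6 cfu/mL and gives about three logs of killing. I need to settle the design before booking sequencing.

The sequencing depends on getting 100,000 survivors. Using survivors = density × volume × 10^(−R), with log reduction R = 3, I currently get 200, so most barcodes would vanish by chance. I need 5 × 10^8 cfu/mL.

My first worry is that so many cells would soak up the copper. But that assumes a fixed dose, and foil may keep releasing ions as well as killing by contact. The mechanism is unproven, yet roughly unchanged R is the better starting assumption on metal. I won't lengthen the exposure to compensate, since that could destroy the diversity I need.

The bigger risk is growing a flask for convenience, because liquid-grown cells die less readily. I'll scrape extra plates into 1/500 nutrient broth instead.

Not every lab finds density unimportant, so I'll first run 10^6, 2 × 10^7 and 5 × 10^8 cfu/mL together, with three independent cultures and time-matched inert controls. I'll regress R on log10 density and book sequencing if the slope's confidence interval excludes a half-log change across that range.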